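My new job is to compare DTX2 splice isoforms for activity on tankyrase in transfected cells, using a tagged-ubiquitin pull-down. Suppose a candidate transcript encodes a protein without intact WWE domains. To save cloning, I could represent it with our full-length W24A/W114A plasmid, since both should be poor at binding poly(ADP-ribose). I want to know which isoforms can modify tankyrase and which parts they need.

That plasmid cannot stand in for a protein that lacks the domains. In HEK293T cells, overexpressed W24A/W114A does not induce modification of a tankyrase fragment, yet DTX2 with both WWE domains deleted binds and monoubiquitylates it. My shortcut could write off an active isoform. The bare core would be a poor substitute too, since it drops the proline-rich region as well and does not bind.

I need to clone each actual isoform, because the deletion's activity does not establish how any splice product behaves. Beside them I want 176-622 as the reference for losing only the WWE region, plus wild type, the point mutant, inactive C412A/C415A and empty vector.

I will use three DNA doses and compare modification above background at similar amounts of soluble ligase. Binding gets its own co-immunoprecipitation. If an isoform fails while 176-622 works, missing WWE domains alone will not explain it, and I will check its folding and other differences. An active isoform would show sufficiency in this assay, without excluding WWE use by full-length DTX2. I will order the isoforms and the deletion together.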